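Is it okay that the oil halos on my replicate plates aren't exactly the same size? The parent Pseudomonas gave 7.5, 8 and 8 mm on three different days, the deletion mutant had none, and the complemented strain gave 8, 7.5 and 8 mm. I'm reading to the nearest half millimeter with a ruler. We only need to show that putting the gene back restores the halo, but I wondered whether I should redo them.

Yes, that's fine, and there's no need to redo them. Your readings differ by only half a millimeter, which is the smallest step you're measuring, and that is very good agreement across separate days. The parent and complemented strain both average about 7.8 mm, while the mutant has no halo, so putting the gene back clearly restores it.

For the figure, show a representative photograph of each strain with a scale bar, and plot the three individual measurements alongside. Record the mutant as having no detectable halo, and state in the legend whether you measured radius, diameter or width from the colony edge. You don't need a statistical test to make a presence or absence result this clear convincing.

You could write, "Deletion of the gene abolished halo formation, and complementation restored halos to a size comparable to the parent (7.5 to 8 mm for both strains in three independent experiments)."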